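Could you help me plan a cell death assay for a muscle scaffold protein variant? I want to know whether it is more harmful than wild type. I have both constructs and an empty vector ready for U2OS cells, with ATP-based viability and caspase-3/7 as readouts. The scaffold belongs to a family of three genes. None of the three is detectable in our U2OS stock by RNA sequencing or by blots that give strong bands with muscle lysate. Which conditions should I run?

A rushed comparison could mistake higher expression for greater toxicity, so match the two proteins' levels by blotting parallel wells. Extra knockdown conditions are worthwhile when the host expresses a redundant paralog, which can make wild type toxic and obscure a harmful variant. Your cells express neither relative, so that concern does not apply. Run empty vector, wild type and variant as usual. Divide each viability and caspase reading by its vector control, then compare the two proteins across independent experiments. Extra death with the variant supports a toxic gain of function.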